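A fly strain that seldom seizes during a series of increasingly strong shocks is easily labelled resistant. It may be nothing of the kind. The first, gentle shocks can apparently damp its response to later ones, possibly by draining synaptic vesicles, while doing less for controls on the identical schedule.

Someone finding yolk in flies after two months of winter-like conditions might similarly decide that cold hardly arrests their ovaries. At three weeks, though, yolk can be rare. It comes back while the cold continues, probably as dormancy wears off.

Either mistake comes from judging sensitivity in animals that are no longer new to the treatment.

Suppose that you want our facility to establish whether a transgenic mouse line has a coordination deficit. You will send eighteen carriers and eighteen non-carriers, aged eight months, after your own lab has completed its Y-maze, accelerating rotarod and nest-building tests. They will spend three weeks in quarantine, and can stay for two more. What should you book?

Your mice won't be new to the rod either. Your lab's sessions, like the gentle shocks, may benefit one genotype more, and performance, like yolk production, may recover under an unchanged demand. Our standard test could then clear an impaired line.

Just a few accelerating sessions may mask a deficit across a whole fixed-speed series. The evidence is limited and the duration unknown, so don't count on quarantine to reset anything. Send us trial counts and ages, and if possible send untested littermates for 20 to 32 RPM testing. Otherwise, book two trials on our rapidly reversing rod, plus your familiar protocol in the same week. If only a standard test is run, any null should say that the mice were previously trained and that compensation cannot be excluded.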